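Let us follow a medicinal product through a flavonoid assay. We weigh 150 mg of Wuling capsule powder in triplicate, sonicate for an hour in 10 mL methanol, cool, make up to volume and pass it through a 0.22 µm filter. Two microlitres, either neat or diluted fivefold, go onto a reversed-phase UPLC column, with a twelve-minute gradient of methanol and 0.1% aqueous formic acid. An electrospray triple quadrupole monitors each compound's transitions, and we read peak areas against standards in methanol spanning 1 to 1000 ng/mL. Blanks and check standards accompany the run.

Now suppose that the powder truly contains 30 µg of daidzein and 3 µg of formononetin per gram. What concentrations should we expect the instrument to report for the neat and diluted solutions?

We notice that our standards are in clean methanol, while our samples contain other extracted material that could alter electrospray ionisation. For a large bias, enough of it would have to elute alongside our analytes. Each neat injection represents only 30 µg of powder, of which just a fraction dissolves, and the gradient separates these isoflavones from early salts and sugars and late lipids. We therefore expect a modest effect at most, and the fivefold dilution gives us a check on it. Losses should also be small, since both compounds tolerate sonication, and methanol keeps them dissolved and discourages adsorption to the filter.

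We can now do the arithmetic. Our 0.150 g of powder contains 4.5 µg of daidzein and 0.45 µg of formononetin. In 10 mL, we expect about 450 ng/mL daidzein and 45 ng/mL formononetin, falling to about 90 and 9 ng/mL on dilution. All four values lie within our calibration range, and both solutions should lead us back to approximately 30 and 3 µg/g.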